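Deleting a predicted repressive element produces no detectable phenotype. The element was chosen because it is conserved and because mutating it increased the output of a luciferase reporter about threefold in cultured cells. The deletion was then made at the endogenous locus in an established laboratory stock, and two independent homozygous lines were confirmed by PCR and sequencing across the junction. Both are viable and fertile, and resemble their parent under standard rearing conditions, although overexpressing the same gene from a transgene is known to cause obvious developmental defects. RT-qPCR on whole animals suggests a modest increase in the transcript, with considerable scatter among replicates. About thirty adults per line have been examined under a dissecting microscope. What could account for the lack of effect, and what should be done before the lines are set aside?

Most likely the deletion raises expression too little to matter under standard conditions. A reporter isolates the element from redundant repressors and feedback, while a transgene may produce far more protein, or produce it in the wrong cells. Alternatively, derepression could be strong in one tissue or stage and diluted in whole animals, with a phenotype too subtle to see. Thirty adults can easily miss a defect of a few percent penetrance, and exclude any animals that died earlier.

First measure expression where and when the gene acts, using immunostaining or single-molecule FISH on the parent, both deletions and the overexpressor together. Include protein if the element could control translation. No increase suggests redundancy or a reporter artifact, so test neighboring elements and consider a combined deletion. An increase well below the transgene's suggests a threshold. A comparable increase in the same cells calls for checking whether the stock carries a tag, weak allele or suppressor. If the gene is tagged, repeat the deletion in untagged animals, since a tag can weaken a protein enough to hide an overexpression phenotype even in a healthy stock.

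Then sensitize the system with temperature stress or one mutant copy of an antagonist of the gene. Score survival, developmental timing and a quantitative trait in the tissue the transgene affects, blind and against backcrossed sibling controls, with roughly 100 to 200 animals per genotype.

If those tests are negative, preserve the lines and report the element as dispensable under the conditions tested.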